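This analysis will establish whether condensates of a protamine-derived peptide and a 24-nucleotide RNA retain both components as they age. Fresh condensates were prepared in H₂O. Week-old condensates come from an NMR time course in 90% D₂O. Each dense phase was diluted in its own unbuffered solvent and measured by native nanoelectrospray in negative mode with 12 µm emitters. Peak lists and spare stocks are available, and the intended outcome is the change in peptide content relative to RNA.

A direct comparison could report that aging expels peptide when only the solvent has changed. D₂O can nearly abolish peptide anions, most likely through sodium adduction, while RNA is largely spared.

The primary control will therefore be an H₂O preparation at each age, matched for concentration and emitter size. We will also measure one fixed mixture at 0, 10, 25, 50 and 90% D₂O, in replicate, collecting both polarities per emitter with tuning held constant. For every component and polarity, fold loss will equal the leading peak's signal-to-noise in H₂O divided by that in the deuterated sample. Disproportionate negative-mode loss, accompanied by more adducts at intervals of 21/z to 22/z, will be classed as solvent suppression.

Existing aged samples will be resprayed from 1 µm emitters, adding ammonium acetate if necessary, for partial recovery. Activation near 100 V will come last because it can disrupt complexes.

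The effect rests on limited evidence, and fold losses will not serve as correction factors. Because peptide can obscure RNA in H₂O, quantitative NMR will supply the reported ratios.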